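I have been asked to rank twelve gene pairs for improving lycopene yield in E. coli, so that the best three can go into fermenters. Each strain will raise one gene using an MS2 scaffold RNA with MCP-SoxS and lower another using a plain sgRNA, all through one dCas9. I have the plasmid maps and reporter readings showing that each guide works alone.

A quick ranking could reject good pairs because their activation never happened. Plain sgRNA seems to capture dCas9 better than scaffold RNA does, so it can remove much of the activation without binding any DNA. My single-guide readings cannot reveal that, and I might end up ranking little more than knockdowns.

My first job is therefore to move every repressing spacer onto the activator's scaffold, b2 with one 3′ MS2 hairpin. Recruiting SoxS sounds wrong for a knockdown, but a complex bound downstream of the promoter still represses. I will keep activating sites about 81 bases upstream of the transcription start and supply enough MCP-SoxS for both guides. Expression should stay moderate, because matched guides can also saturate dCas9.

The affinity explanation comes from modelling, and some labs get mixed scaffolds to work, so I need my own check. I will read reporters with neither guide, each alone and both induced, then repeat with a targetless repressing guide. If that lowers activation, I will reduce its expression. Once each knockdown is also confirmed, I can rank yields.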